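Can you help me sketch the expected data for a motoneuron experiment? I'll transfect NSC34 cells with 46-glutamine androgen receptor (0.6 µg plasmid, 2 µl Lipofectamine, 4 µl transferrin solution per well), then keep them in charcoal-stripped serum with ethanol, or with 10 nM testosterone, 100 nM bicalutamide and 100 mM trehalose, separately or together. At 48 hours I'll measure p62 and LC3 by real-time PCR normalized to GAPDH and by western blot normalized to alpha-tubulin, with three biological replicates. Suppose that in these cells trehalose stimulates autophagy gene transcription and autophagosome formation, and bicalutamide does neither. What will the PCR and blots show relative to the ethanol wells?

PCR reports transcript levels, LC3-II tracks autophagosome membranes, and p62 protein reflects synthesis minus autophagic degradation. Lipofection can nudge these markers, but every well, including ethanol, gets the same transfection. It would have to nearly saturate autophagy to hide induction, which is unlikely 48 hours after a routine dose.

Expect all trehalose wells to show higher p62 and LC3 mRNA, more LC3-II and a higher LC3-II/LC3-I ratio. p62 protein will probably rise too, though faster turnover may blunt this. Testosterone and bicalutamide, alone or paired, should stay near ethanol, apart from possible modest protein accumulation with testosterone-induced receptor aggregates. Trehalose plus bicalutamide should resemble trehalose alone.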